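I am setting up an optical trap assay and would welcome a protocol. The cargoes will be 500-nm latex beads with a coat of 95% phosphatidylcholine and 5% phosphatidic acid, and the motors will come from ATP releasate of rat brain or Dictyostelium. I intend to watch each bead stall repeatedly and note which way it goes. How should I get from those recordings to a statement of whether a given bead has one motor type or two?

A series of stalls arises when motors pull a bead away from the trap center, stop under load, let go and start again, all within one placement on the microtubule. With your beads, the series usually runs in one direction. Yet many of the same beads pull the opposite way after being released and returned, so even a long series does not show that only one type is present. Possibly only a small patch of motors reaches the track, or the first team to engage excludes the other. The following plan works either way.

1. Wash the beads. With soluble motors around, they might gain or lose motors between placements, and you want to know what they carried at the start.
2. Place a bead on a polarity-labeled microtubule and record its stall direction.
3. Lift it clear of both the microtubule and the coverslip.
4. Switch the trap off briefly, then recapture that same bead.
5. Return it to the same microtubule after a few seconds and record again. Expect the opposite activity in about half of brain beads and a quarter of Dictyostelium beads.
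6. Give unchanged beads more placements, since they may still have both types. Count each placement as one trial, regardless of its stalls. More trials strengthen the case for absence, although their independence is untested.

If you also want to expose kinesin in the brain preparation, treat an aliquot with 20 μM ciliobrevin D for 5 min on ice. Inhibiting dynein this way makes motion almost entirely plus-directed while preserving the motile fraction relative to DMSO controls. Do not use kinesin tail peptide for the converse, because it locks beads to the microtubule.

For your bead-by-bead results, assign both motor types wherever you see both directions, and describe every other motile bead by its observed direction and the number of placements tested.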